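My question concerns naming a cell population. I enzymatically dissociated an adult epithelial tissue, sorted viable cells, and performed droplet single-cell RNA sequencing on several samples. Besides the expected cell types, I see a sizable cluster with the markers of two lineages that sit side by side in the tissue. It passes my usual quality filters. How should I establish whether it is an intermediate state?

A barcode labels whatever enters a droplet, including neighbors whose junctions withstood digestion and sorting. The platform's quoted doublet rate omits these pairs, which can drive estimates to about 30%, so your cluster's size cannot establish its identity.

Analyze samples individually before fitting trajectories. Score cell cycle, and spare clusters with distinctive proliferation genes. Next, calculate each parent's mean normalized expression, A and B, and correlate (A + B) / 2 with your cluster's mean. A value reaching 0.99, and surpassing A or B alone, points to doublets.

Seek three further signs: UMI and gene counts above both parents, no unique markers, and concentrated DoubletFinder calls, using a 20% expectation, pN of 0.25, and a per-sample pK sweep. Drop the cluster only when all four signs appear, and record it as putative doublets. Rescreen the merged, cleaned data with a 10% expectation.

Ordinary counts or unique markers argue for keeping it. The thresholds are rules of thumb and the evidence is indirect, so name an intermediate only after tissue staining or imaged isolation places both programs in one cell.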